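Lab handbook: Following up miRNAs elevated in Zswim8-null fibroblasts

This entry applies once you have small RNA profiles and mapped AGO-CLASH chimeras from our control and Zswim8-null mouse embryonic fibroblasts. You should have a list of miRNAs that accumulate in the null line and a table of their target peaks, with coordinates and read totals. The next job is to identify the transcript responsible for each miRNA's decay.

Choose candidates by their pairing. Read totals mix expression, binding and ligation efficiency, so sorting on them can leave a real trigger beneath many ordinary targets.

1. Keep low-count peaks. A chimera is needed only as evidence that the two RNAs met.
2. Extend each peak about 10 nucleotides upstream and predict the duplex, because the recovered fragment may omit the bases that pair with the miRNA's 3′ end.
3. Require an exact 6mer, 7mer-A1, 7mer-m8 or 8mer seed match in either UTR or a noncoding RNA. Mostly nuclear RNAs remain eligible.
4. Reject duplexes with over seven consecutive mismatches after the seed, or without six consecutive pairs in the miRNA's last 13 nucleotides. Extensive 3′ pairing usually drives the AGO conformational change that leads to decay.
5. Require positive vertebrate phyloP for both the seed match and the 3′-pairing segment, since ordinary targets often conserve just the seed match.
6. Run RNAhybrid with the target and only the miRNA's 3′ region, and list the most negative minimum free energy first. This is the key ranking, and including the seed would blur it.
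7. Check that known triggers come near the top, because other labs have had mixed results. Passing is only partial reassurance, as the filters were modeled on those triggers.
8. Screen about three expressed candidates per miRNA by CRISPRi in cells with working ZSWIM8-dependent decay. Two guides must increase the miRNA without increasing its passenger, which argues against greater production.
9. Delete each hit's endogenous site, since knockdown can mislead. If Zswim8 loss still raises the miRNA afterward, combine deletions to look for another trigger.

Most candidates will fail. If all do, consider redundancy, weak knockdown and cell-type differences, then loosen the filters, which exclude unconserved triggers and those with little 3′ pairing.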